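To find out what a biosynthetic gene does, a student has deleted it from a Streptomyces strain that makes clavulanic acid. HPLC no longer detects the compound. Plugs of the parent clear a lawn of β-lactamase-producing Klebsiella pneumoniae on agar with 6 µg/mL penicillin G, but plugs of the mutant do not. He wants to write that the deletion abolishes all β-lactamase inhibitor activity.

Most people would first repeat the plates with the parent alongside. Would that justify his claim?

It would not. Repeats share the same detection limit, and the parent shows only that plentiful inhibitor is visible. Residual activity can go unseen at 6 µg/mL, probably because the enzyme left uninhibited destroys enough penicillin to save the lawn.

Which experiment should he run?

He should place plugs of both strains on plates with 0, 6 and 60 µg/mL penicillin G, made with 0, 10 and 100 µL of 60 mg/mL stock per 100 mL of agar. Sterile plugs must give no zone. If the top dose thins the lawn, he should titrate down to the highest that permits even growth.

How should he interpret the mutant's plates?

A zone confined to 60 µg/mL suggests weak residual inhibition, which is possible without clavulanic acid. He should confirm that a methanol extract blocks nitrocefin hydrolysis by cell-free indicator extract, using a solvent control. A zone without penicillin indicates an antibiotic. Three blank plates support only "not detected under these conditions."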